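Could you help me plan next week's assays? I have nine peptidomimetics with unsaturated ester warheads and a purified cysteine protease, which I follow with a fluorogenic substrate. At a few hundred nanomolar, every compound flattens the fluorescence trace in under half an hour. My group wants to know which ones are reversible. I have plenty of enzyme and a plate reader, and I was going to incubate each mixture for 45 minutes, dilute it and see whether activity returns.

Keep the dilution experiment, but run it after both 1 hour and 12 hours of preincubation. Your traces flatten once the enzyme is occupied, whether or not the inhibitor can still leave. A mild Michael acceptor can sit in a tight, dissociable complex for hours before becoming permanently attached, so a 45-minute test could make a slow inactivator look reversible.

1. Mix enzyme with excess compound, for example 100 nM with 500 nM, for each duration.
2. Prepare a vehicle control for each duration and age it alongside the samples. Proteases can lose a sizeable share of their activity overnight, and a fresh control would credit that loss to your compounds. Include known reversible and irreversible inhibitors at both times.
3. Dilute 100-fold into substrate at about five times Km and record product formation.
4. Fit curved traces to P = vₛt + (vᵢ − vₛ)(1 − exp(−kt))/k, where P is product, t is time since dilution, vᵢ and vₛ are the initial and final rates, and k is the recovery rate constant. Use the slope for straight traces.
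5. Calculate R = vₛ/v(control), using the control of the same age.

Negligible recovery at both times means irreversible inhibition on that timescale. Substantial, stable recovery means reversible inhibition over the period tested. Recovery that drops towards zero provisionally indicates slow irreversible inactivation, although incomplete binding could also contribute to early recovery.

Twelve hours is only a starting point with little evidence behind it, and both enzyme and compound must survive that long. If R is still falling, add time points, estimating the wait from the slope of ln R against preincubation time under an assumption of first-order loss.

Finally, tight reversible inhibitors can also recover poorly. Look for upward curvature, then remove free compound and check by native mass spectrometry whether the adduct survives high collision energy. Report every classification with its preincubation time.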